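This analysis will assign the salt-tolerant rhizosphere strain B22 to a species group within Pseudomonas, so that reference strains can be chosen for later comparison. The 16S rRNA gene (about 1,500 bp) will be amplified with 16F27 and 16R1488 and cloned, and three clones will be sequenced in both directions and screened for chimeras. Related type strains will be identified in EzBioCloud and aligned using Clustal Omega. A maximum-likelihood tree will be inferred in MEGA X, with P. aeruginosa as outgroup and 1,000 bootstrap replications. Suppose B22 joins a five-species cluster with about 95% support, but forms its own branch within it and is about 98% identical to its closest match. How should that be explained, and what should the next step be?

Placement by 16S was developed on cultured bacteria, and it relies on the gene being mostly vertically inherited, its copies within a genome being nearly identical, and there being enough variation at the rank of interest. A Pseudomonas isolate meets those conditions reasonably well for assignment to a group, and salt tolerance changes none of them. The weak point is resolution between close species, which can have almost identical sequences, but that is finer than you need.

Could the position reflect the tree-building algorithm? Short internal branches often rearrange between methods, so the order within the cluster may change. To affect your choice of references, though, B22 would have to leave the cluster altogether. With nearly full-length, readily aligned sequences, about 95% support and only 2% divergence from its nearest match, there is little scope for saturation or long-branch attraction. Bootstrap support does not exclude systematic bias, but a different algorithm is unlikely to change the group.

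Cloning could also lengthen the branch by capturing polymerase errors or an unusual operon. However, 2% is about 30 differences, whereas PCR errors should contribute roughly zero to three per clone, and Pseudomonas operons usually differ at only a few positions. Agreement among your three chimera-screened clones would make either explanation unlikely.

I would read the separate branch as real divergence: B22 belongs with that species group but probably represents none of its five species. At about 98% identity it falls below the usual 98.7% guide, making it a candidate new species. Choose the five type strains as references, adding any equally close EzBioCloud matches. Then sequence the genome and compare it with theirs, using boundaries of about 95–96% average nucleotide identity and 70% digital DNA–DNA hybridisation. If that must wait, rpoD and gyrB sequences will sharpen the placement.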